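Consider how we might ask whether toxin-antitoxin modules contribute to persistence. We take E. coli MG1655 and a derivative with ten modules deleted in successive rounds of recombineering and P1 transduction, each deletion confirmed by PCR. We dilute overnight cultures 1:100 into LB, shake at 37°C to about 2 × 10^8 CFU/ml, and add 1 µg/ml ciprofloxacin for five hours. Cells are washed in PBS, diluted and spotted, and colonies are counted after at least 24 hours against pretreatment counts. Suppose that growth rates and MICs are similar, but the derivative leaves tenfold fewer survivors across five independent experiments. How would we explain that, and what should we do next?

Your result would show that the strains differ, but PCR at ten loci says nothing about what else they acquired during construction. Repeated recombineering and transduction offer many opportunities for secondary mutations and for picking up temperate phages such as ϕ80, which can contaminate P1 lysates.

A prophage matters particularly with this antibiotic. Ciprofloxacin triggers the SOS response, which induces lambdoid prophages, so cells that would have repaired their DNA and formed colonies lyse instead. That could readily cost tenfold in survival while barely changing growth rate or MIC. All five experiments would reproduce it because they share the same strain. An unrelated point mutation is possible too, but has a less direct route to this pattern.

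I would therefore not credit the modules yet, and would suspect an acquired prophage first, although only testing can settle it. Sequence both strains, examining reads that do not map to MG1655, run PCR for ϕ80 and lambda, and test induced supernatants for plaques. Check the intermediate strains to see whether survival falls when a prophage appears. Then repeat the killing curves with an independently rebuilt, verified phage-free mutant. If a prophage is responsible, the difference should largely disappear. If it remains and restoring the modules reverses it, you have evidence for their role.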